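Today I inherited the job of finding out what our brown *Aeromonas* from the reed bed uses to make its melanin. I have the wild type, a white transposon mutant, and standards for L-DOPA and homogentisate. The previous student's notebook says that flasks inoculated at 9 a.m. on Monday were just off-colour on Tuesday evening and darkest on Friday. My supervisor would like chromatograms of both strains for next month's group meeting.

My first instinct is to take Friday's flask, since more pigment suggests more precursor. But colour trails homogentisate, which may be mostly spent by Wednesday morning despite the darkening still to come. I could miss it and wrongly credit L-DOPA. So I will stay on Tuesday evening and sample both strains as soon as the wild type changes shade, then spin, acidify and freeze. That timing leans heavily on a single strain, so I will check ours with extra samples about 8 h before and after the expected onset.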